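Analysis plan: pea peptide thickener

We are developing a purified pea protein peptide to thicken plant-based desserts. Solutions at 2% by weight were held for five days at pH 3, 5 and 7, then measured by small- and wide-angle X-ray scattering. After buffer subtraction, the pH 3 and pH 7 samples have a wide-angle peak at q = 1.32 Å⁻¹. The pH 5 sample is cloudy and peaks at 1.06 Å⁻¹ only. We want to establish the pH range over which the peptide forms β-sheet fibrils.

The pH 5 sample will remain a candidate for β-sheet fibrils until it has been examined by infrared spectroscopy and imaging. Scoring samples by the 4.8 Å strand reflection could put a false gap in the working range. Reflections depend on the whole lattice, so strands can sit 4.8 Å apart without giving a peak at that spacing.

1. We will convert positions with d = 2π/q. The spacings are about 4.8 Å at pH 3 and 7, and 5.9 Å at pH 5. This indicates a change in packing. The 5.9 Å distance may separate stacked sheets, although it is below the customary 8–12 Å.

2. Amide I infrared spectra in D₂O will decide secondary structure. We will remove any trifluoroacetate left from purification and match the scattering samples in concentration, acidity, counterion and five-day age, because assemblies can reorganize over days. A strong, narrow band near 1620 cm⁻¹ will count as support for β-sheets, even alongside a disordered component near 1650 cm⁻¹.

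3. We will look for fibrils by cryo-electron microscopy and in the small-angle curves. A failure to assemble should show up as no fibrils, very little scattering and no β-sheet band.

4. We will fit the small-angle curves with an elliptical cylinder model and compare cross-sectional areas, πab, where a and b are the semiaxes. A larger area, bundling, phase separation or a sharp peak at a spacing of a few nanometers would support altered packing.

If the band and fibrils are both present, pH 5 will be included in the range and described as giving differently packed β-sheets. If the band is absent, we will consider other conformations, since a 5.9 Å peak cannot prove β-structure. The stacking assignment will stay tentative because it rests on analogy with a few peptide families. Testing it would take diffraction from aligned samples.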